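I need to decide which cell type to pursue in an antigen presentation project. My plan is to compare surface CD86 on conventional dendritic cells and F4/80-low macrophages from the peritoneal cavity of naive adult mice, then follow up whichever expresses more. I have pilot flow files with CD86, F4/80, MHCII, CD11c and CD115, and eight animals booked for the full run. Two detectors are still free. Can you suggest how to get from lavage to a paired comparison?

Give one free detector to intracellular RELMα. Your comparison depends on who is in each gate, and the CD115+ CD11c+ population contains both monocyte-derived macrophages and apparent dendritic cells. A CD115 boundary would credit some dendritic cell CD86 to macrophages. CD64 cannot untangle this population, and CD206 does so only partly.

1. Keep the lavage cold to preserve CD115. Stain for viability, CD45, lineage (CD3, CD19, Ly6G, Siglec-F), Ly6C, CD11b, F4/80, MHCII, CD11c, CD115 and CD86.
2. Fix, permeabilize and stain RELMα. Draw its threshold from an identically handled fluorescence-minus-one tube.
3. Select live CD45+ lineage-negative singlets. Remove F4/80-high macrophages and Ly6C+ MHCII− monocytes, then display CD115 against CD11c for F4/80-low MHCII+ cells.
4. Assign CD115− CD11c+ events to dendritic cells, including CD11b− ones. Assign CD115+ CD11c− events to macrophages whatever their RELMα signal. Report double-negatives separately.
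5. Divide the double-positives, sending RELMα+ events to macrophages and RELMα− events to dendritic cells. With D double-positives and a positive fraction p, the groups gain pD and (1 − p)D cells respectively. Determine p for every animal.
6. Merge the events for each lineage, calculate median CD86, and compare the two medians within mice.

Before interpreting the result, check that monocytes and CD115− dendritic cells are essentially RELMα-negative and that CD115+ CD11c− cells show clear staining. Ly6C+ events among the RELMα− double-positives are probably maturing monocytes. If RELMα resolution is poor, repeat the comparison with all double-positives in one lineage and then the other, and see whether your choice changes.

This assignment has only modest experimental support, and the RELMα− group may be impure. Testing Flt3L or CCR2 dependence would strengthen it, and you must revalidate if you stimulate the mice. Fixation also means these gates cannot deliver live cells for later presentation assays.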